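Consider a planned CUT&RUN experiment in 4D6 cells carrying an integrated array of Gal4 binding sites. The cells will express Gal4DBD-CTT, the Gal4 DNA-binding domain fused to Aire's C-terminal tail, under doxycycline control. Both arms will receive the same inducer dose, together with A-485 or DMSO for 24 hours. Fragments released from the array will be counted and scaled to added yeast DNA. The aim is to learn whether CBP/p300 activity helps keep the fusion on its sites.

Start with how the counts are produced. In a simple binding model, a site is occupied for a fraction P/(P + K) of the time, where P is the free nuclear concentration of the fusion and K is its effective dissociation constant. The count is

C = r × P/(P + K),

where r covers recovery and sequencing depth. Scaling to yeast DNA removes differences in r and leaves P in place. Well below saturation, the normalised drug-to-vehicle ratio becomes

R ≈ (P_drug/P_vehicle) × (K_vehicle/K_drug).

We want the second factor, and R supplies it only if the first equals one.

Equal doxycycline does not ensure that. In 4D6 cells, 24 hours of A-485 slightly increases this very fusion, although its reporter activity decreases, and the degrader dCBP-1 does likewise. If P and K each rose by a fifth, R would be 1.2/1.2 = 1 despite weaker binding. The algebra permits such cancellation, but it has not been demonstrated in cells. It is enough to make R = 1 inconclusive while P is elevated or unmeasured.

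The procedure follows from setting the first factor to one.

1. Treat triplicate cultures of each arm at equal doxycycline, with precisely the CUT&RUN timings.
2. Measure the fusion by quantitative immunoblot in whole-cell SDS lysates and nuclear fractions. Use the former to distinguish additional protein from changed extraction or localisation.
3. Verify inhibition in those samples, for example through reduced H3K27 acetylation.
4. Retain equal doses if the levels agree. If the expected rise appears, hold the vehicle dose fixed and blot a descending doxycycline series in the A-485 arm.
5. Select the dose at which the fusion matches its vehicle level.

Collect the CUT&RUN samples at that dose, scale them to the yeast DNA, and use the resulting R to judge whether binding depends on CBP/p300 activity.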